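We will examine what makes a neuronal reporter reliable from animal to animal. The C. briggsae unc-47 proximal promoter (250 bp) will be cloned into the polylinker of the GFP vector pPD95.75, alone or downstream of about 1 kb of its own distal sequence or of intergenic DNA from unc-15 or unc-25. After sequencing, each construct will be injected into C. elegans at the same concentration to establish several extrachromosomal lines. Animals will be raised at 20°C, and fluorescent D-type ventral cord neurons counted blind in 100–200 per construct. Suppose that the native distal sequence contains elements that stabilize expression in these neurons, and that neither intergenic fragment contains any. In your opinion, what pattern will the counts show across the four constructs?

The native distal construct should give the highest, most consistent counts, approaching all 19 D-type neurons. The proximal promoter alone and both intergenic constructs should give lower, more variable counts, broadly resembling one another.

Only the native fragment supplies stabilizing elements. Could added DNA also help simply by distancing the promoter from a repressive backbone? Nothing here suggests such repression, and the two intergenic fragments provide comparable spacing, so any benefit would be shared and could not explain the native fragment's advantage. Array mosaicism will cause some missing cells in every group, but several independent lines, matched injection concentrations and blind scoring make this a fair comparison.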